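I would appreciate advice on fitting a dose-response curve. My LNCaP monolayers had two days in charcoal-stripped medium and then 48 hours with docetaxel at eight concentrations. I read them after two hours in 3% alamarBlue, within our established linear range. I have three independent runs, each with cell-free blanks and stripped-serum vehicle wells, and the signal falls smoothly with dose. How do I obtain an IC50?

The detail that matters is that your drug is docetaxel. With the same cells and schedule, abiraterone acetate or enzalutamide can lift alamarBlue above vehicle without any gain in DNA or ATP, and cell-free wells give no warning. Those anti-androgens appear to increase the dye reduced by each cell. With docetaxel, fluorescence and DNA decline together, so the ordinary analysis suits your plates.

1. Subtract the matching blank from every well.
2. Divide by the mean blank-subtracted stripped-serum vehicle on that plate and multiply by 100. This keeps the effect of serum stripping out of your drug estimate.
3. Fit a four-parameter logistic curve against log concentration for each run.
4. Check that your doses define both plateaus. If the lower one sits well above zero, state whether you mean the curve's midpoint or 50% of vehicle.
5. Report the geometric mean of the three IC50 values with a confidence interval.

Describe the result as a 48-hour resazurin IC50. You would need a dedicated death assay only to claim that the cells were killed.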